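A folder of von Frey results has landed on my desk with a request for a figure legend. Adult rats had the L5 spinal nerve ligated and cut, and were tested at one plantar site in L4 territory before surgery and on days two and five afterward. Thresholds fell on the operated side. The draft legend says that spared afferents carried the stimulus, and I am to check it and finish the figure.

Withdrawal thresholds arise when axons connecting skin to cord carry enough activity to trigger a response. Those axons can include L5 fibers once they have grown around the ligature and reached the paw, usually after three to four weeks. Our last session was on day five. Even at 4 mm/day, they could have covered only 20 mm of a roughly 100 mm journey. The stimulus therefore entered through spared afferents. I will keep the legend and plot thresholds against baseline as usual.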